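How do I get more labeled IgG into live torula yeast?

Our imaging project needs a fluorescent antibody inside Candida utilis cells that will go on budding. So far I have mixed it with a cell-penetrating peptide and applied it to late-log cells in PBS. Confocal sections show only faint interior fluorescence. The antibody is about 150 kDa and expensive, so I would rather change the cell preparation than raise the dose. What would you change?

Change the buffer first, and harvest earlier. IgG's size makes spheroplasting tempting, but Xfect carries much larger β-galactosidase into this yeast about equally well with or without its wall.

Collect YPD cultures below an OD600 of 1 and suspend them intact at 4 × 10⁷ cells per mL in 10 mM MES, pH 6.0, with no added salt. Premix 4–5 µg of antibody with Xfect for 30 minutes at room temperature, apply for 60 minutes, and wash. The gain for your antibody is uncertain, so image PBS and peptide-free controls alongside.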